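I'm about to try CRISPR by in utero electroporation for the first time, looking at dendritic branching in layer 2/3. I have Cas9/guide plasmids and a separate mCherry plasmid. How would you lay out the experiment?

Assuming mice, I would electroporate somatosensory cortex at E15.5, compare two independent guides with a control guide, and trace dendrites at P21. Start with one or two pilot litters to establish survival, labeling density and knockout efficiency.

- Choose guides in an early coding exon shared by all isoforms, and check editing in cultured cells first. A control that cuts a neutral locus such as Rosa26 also accounts for DNA damage.
- Mix endotoxin-free Cas9/guide plasmid at about 1 µg/µl with mCherry at 0.1 to 0.3 µg/µl and a little Fast Green. The excess makes it likely that red cells received Cas9. Use CAG or a similar promoter, since CMV expresses poorly in these neurons.
- Inject about 1 µl into one lateral ventricle. With 5 mm paddles and the anode over the target, start with five 50 ms pulses at 35 to 40 V, one per second.
- Keep embryos warm and moist, skip those nearest the cervix, and aim to finish within 30 minutes, with analgesia under your approved protocol. One condition per litter is simplest because uterine position is lost at birth, but use at least three litters each.
- Cut 200 to 300 µm sections and image at about 1 µm steps. Trace 8 to 10 cells from each of five or six mice per condition, blinded and matched for area and depth. Measure apical and basal length, branch points and Sholl profiles, accounting for animal and litter statistically.

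Red cells will be a mixture of knockouts, partial edits and unedited cells, so stain for the protein or sequence sorted cells. Dark neighbors may also be edited, making them poor controls. Record soma position, since migration defects can alter branching, and confirm any phenotype with guide-resistant rescue.

If arbors overlap, switch to a Cre-dependent reporter with Cre plasmid at 1 to 10 ng/µl. Screening pups for red fluorescence through the skull at P0 to P2 saves waiting three weeks on failed electroporations.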